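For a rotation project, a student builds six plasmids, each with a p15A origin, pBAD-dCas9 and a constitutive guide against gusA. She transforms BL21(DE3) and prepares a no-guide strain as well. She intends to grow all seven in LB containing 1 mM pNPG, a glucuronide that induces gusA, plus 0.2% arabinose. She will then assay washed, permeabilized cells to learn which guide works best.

**1. Every culture gets the same medium, so why might her ranking fail?**

Arabinose at that concentration suppresses GusA even without a guide, probably through catabolite repression. Her control would already be low, crowding strong and weak guides together near the bottom of the assay.

**2. What should she do first, and where will the dCas9 come from?**

She should keep the pNPG and drop the arabinose entirely. The uninduced promoter can leak enough dCas9 to cut activity about 100-fold with a good guide. A faint Western band would not mean there is too little protein.

**3. How will she know whether to continue that way?**

She should pilot her likeliest guides beside no-guide cultures with and without pNPG, normalizing linear rates to cell volume and OD600. The two controls should differ roughly 100-fold, with good guides approaching the lower one. Only if all guides are weak should she introduce arabinose, starting very low and accepting doses that maintain control activity. A different strain, medium or plasmid needs a fresh pilot, and timed knockdown needs a tighter promoter.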